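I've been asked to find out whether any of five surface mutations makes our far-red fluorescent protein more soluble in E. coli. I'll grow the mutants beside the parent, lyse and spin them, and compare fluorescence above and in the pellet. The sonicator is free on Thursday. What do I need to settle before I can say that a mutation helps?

Choosing the lysis comes first, and I'll default to B-PER detergent with no sonication. Our protein could be bright yet mainly insoluble, and people's bench experience is that sonicating can pass aggregates off as soluble material. That could hide a real difference between parent and mutant.

Not every lab sees the same thing, so Thursday's slot goes to a check. I'll halve cultures of the parent, two mutants and an mEGFP control, then lyse one half each way. If they agree, either method is fine. If sonication extracts more, I'll size both supernatants on a column to see whether the gain is aggregates or normal protein that the detergent missed.

For the screen, I'll rock matched replicates for 15 minutes in 4 mL of B-PER per gram of wet cells, then spin above 20,000 × g for 10 minutes. My score is supernatant/(supernatant + pellet), using background-corrected fluorescence at equal volumes.

I'll shortlist mutations that beat the parent by more than the replicate spread, and recommend them only after size-exclusion chromatography.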